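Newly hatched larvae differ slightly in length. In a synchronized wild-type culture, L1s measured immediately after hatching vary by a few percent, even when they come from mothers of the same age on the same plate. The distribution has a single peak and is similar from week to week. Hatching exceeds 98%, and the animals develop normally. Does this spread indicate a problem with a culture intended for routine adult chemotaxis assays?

No, a spread of a few percent is normal, and the culture is fine for adult chemotaxis assays. Even genetically identical mothers of the same age lay eggs of slightly different sizes, and posture, focus and tracing add some measurement error in an animal only about 250 µm long. A single stable peak, hatching above 98% and normal development are what you expect from a healthy stock, so there is no need to select by size or tighten the synchronization.

Your effort is better spent on the things that do affect chemotaxis:

- Test well-fed young adults of the same age, raised at a constant temperature on uncrowded plates.
- Wash off the bacteria with about three quick rinses, and keep the time in buffer consistent, because both residual food and starvation change responses.
- Use assay plates of similar age and dryness, and wick away the transfer drop so that the worms can disperse.
- Include a solvent-only control and a reliable attractant, such as 1:1,000 diacetyl, and repeat on at least three days.

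The culture would only need another look if the pattern changed, for example with a second size peak, falling hatch rates or adults maturing noticeably out of step.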